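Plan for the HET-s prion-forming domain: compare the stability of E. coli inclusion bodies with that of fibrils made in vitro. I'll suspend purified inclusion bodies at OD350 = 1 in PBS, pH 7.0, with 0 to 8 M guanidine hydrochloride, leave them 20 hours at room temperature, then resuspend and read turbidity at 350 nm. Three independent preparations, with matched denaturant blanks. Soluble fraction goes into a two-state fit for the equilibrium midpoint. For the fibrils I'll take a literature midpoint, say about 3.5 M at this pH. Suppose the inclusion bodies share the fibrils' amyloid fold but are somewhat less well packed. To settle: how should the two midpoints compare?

The obvious reading is that the inclusion bodies will have the lower midpoint. The same fold with poorer packing has fewer stabilising contacts, so less guanidine should be needed to dissolve half of it.

Slow dissolution could undo this, because material still dissolving at 20 hours would keep turbidity high and push the apparent midpoint upwards. To erase the difference, though, the inclusion bodies would have to lag enough to cancel their weaker packing. Twenty hours is a generous incubation for a dilute suspension in molar guanidine, which readily penetrates these porous, hydrated particles. Looser packing should also speed dissolution, and a fibril midpoint measured after a finite incubation carries the same upward bias. Any remaining lag is therefore more likely to nudge the fitted value than reverse the order.

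The obvious reading holds. I expect a cooperative loss of turbidity with a midpoint somewhat below 3.5 M, and will report the mean and spread of the three preparations with the incubation time. Since the fibril value is borrowed, the size of the gap will be approximate.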